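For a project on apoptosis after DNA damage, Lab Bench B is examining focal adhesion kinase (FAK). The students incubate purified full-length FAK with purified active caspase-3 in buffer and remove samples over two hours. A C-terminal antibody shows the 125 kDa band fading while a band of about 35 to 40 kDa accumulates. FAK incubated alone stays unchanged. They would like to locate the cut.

**1. When can reciprocal FAK bands arise without cleavage?**

Living cells with damaged DNA can transcribe FRNK, a separate protein matching FAK's C-terminus, while independently losing full-length FAK.

**2. Could that happen here?**

No. The tube contains purified proteins and no machinery for transcription or translation. The new band must come from the supplied FAK, so cleavage is the right reading.

**3. How should the students proceed?**

They should choose candidate aspartates from the fragment's size, change each to alanine, and repeat the digestion beside wild-type FAK. Loss of the fragment points to the site.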